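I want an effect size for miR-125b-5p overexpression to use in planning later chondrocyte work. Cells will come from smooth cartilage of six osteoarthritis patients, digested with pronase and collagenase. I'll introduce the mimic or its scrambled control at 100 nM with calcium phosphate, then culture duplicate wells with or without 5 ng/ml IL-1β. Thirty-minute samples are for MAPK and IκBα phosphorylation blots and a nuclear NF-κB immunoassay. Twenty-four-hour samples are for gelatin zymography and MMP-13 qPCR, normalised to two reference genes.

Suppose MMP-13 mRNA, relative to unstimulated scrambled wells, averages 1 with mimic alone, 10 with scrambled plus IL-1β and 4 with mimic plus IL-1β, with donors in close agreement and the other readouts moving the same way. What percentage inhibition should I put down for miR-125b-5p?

The fall from 10 to 4 is a 60% reduction in stimulated MMP-13 mRNA. Subtracting the baseline of 1 gives (9 − 3)/9, or about 67% inhibition of the IL-1β-induced rise. Calcium phosphate or 100 nM RNA could alter chondrocyte responses, but to explain this gap they would have to affect mimic wells selectively. The scrambled wells receive the same treatment, the mimic leaves basal expression unchanged, and the donors and other readouts agree. The estimate therefore holds. Record about 67% inhibition of IL-1β-induced MMP-13 mRNA (60% of the total stimulated level) at 24 hours, with 100 nM mimic and 5 ng/ml IL-1β.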